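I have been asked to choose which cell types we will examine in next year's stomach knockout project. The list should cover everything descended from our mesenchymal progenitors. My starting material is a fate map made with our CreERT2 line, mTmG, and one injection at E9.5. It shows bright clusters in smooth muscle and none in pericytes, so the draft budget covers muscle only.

Dropping pericytes means trusting a negative. One pulse may have switched mTmG in so few progenitors that a real branch went unlabeled while muscle still glowed. Another Rosa26 reporter could differ more than tenfold.

Before fixing the budget, I will cross our driver to R26R-EYFP/mTmG mice and compare labeled cells per live cell between reporters within several litters. I cannot assume which wins with our driver. Then I will search anti-GFP-stained sections from the more efficient reporter for labeled cells bearing pericyte markers. Pericytes stay on the list for now.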